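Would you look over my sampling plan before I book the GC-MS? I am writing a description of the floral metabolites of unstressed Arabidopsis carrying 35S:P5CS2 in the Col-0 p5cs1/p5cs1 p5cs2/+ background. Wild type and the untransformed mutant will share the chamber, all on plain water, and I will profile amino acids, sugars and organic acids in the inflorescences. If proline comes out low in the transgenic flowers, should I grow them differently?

No, plain water is right. Low floral proline is expected in these plants. When an experiment needs it restored, as in a pollen rescue test, they and their controls get 100 mM NaCl twice weekly once flowering begins. You are describing unstressed plants, however, and salt would change the very condition you want to measure.

Collect stage-matched inflorescences from all three genotypes at the same hour, freeze them immediately and process them together. Book the instrument, and report a low proline value as part of the profile.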